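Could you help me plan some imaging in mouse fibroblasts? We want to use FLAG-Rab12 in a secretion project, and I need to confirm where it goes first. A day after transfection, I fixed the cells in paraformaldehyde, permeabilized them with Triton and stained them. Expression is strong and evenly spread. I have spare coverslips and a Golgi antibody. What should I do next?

An overexpressed Rab has both soluble and membrane-bound pools, and paraformaldehyde preserves them together. Soluble Rab12 can drown out the Golgi signal whichever end carries the tag, and Triton cannot release it once it is crosslinked. I would therefore let it escape before fixation.

1. Chill a buffer of 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate, plus a fivefold concentrate.
2. Gently wash the living fibroblasts twice with 1× buffer.
3. Open their plasma membranes with 40 µg/mL digitonin in that buffer, on ice for 5 minutes.
4. Wash in 1×, leave in concentrate for 5 minutes, and wash in 1× again.
5. Now fix, and stain for FLAG and the Golgi.

These conditions come from HeLa cells, and success varies between labs, so pilot them beside unextracted and untransfected fibroblasts. Include soluble GFP too. If it stays in the cytoplasm, use more digitonin, and if cells lift or the Golgi deforms, use less. Retained Golgi staining supports localization there without ruling out other sites.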